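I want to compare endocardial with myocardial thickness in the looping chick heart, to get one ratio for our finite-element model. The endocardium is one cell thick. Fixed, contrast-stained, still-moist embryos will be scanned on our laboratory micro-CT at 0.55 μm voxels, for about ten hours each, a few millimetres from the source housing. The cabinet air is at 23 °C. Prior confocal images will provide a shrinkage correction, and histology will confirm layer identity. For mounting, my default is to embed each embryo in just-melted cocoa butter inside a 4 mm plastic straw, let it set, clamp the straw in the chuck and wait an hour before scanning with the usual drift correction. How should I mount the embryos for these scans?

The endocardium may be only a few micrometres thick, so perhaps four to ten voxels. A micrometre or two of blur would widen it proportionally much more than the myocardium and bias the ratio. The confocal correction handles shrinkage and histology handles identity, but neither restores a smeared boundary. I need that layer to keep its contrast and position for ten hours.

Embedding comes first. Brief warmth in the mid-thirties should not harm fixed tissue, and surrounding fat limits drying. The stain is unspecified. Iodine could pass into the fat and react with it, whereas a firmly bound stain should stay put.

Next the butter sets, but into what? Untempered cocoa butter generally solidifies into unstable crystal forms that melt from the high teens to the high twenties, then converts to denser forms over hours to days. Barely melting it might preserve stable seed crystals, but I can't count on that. So the mount may have little tolerance for warming, and I need to consider what temperature it will actually reach.

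The 23 °C reading describes the cabinet air. The embryo spends ten hours millimetres from a housing that can radiate heat straight onto it. Settling beforehand does not remove that load, changing the medium does not block it, and realigning projections cannot reverse distortion within the heart. The direct remedy is a reflector between housing and specimen, such as aluminised Mylar, which is nearly transparent to X-rays.

Whether this load is enough to harm an endocardium is beyond what I can deduce. Experimental results suggest that it is, with thin layers coming out fainter, blurrier or collapsed when unprotected, yet resolvable in cocoa butter behind reflective film. There is only a little evidence, and it gives no firm size for the effect.

I would keep the proposed mount and routine, adding a few tight layers of Mylar around the straw where the embryo lies, taped beyond the imaged region. I would verify that it rotates freely, then image one spare first with the film and afterwards without it. The sharpness and continuity of its endocardium would show how much protection the wrap provides here.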